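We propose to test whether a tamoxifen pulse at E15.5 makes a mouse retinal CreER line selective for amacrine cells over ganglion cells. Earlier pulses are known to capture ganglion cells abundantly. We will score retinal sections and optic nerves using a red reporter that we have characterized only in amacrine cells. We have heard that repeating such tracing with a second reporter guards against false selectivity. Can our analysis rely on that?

The usual analysis scores unlabeled cells as unrecombined, which assumes that the reporter could have shown them. This fails in the olfactory bulb, where TRE-tdTomato-sypGFP barely displays captured mitral cells and makes a mixed early population look accessory-specific. The omission recurs in every animal, so replication reinforces it.

A second reporter, ROSA26-TRE-mGFP, does reveal the missing projections there. Our retinal reporter may or may not have a similar gap, and a second line is dependable only if it displays ganglion cells itself. Agreement between two lines that both miss them would tell us nothing. We will therefore proceed as follows.

1. We will choose an early induction time at which ganglion cells are abundantly tagged. If it needs refining, we will count cell types across induction times with a broad, directly Cre-dependent nuclear reporter.

2. We will induce the red reporter at that time, identify ganglion cells by RBPMS staining, and examine their cell bodies and the optic nerve. Collection age, processing and imaging will match the main experiment.

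3. If cell bodies and axons are clearly labeled, we will accept their absence after the E15.5 pulse as evidence of selectivity.

4. If they are faint or missing, we will select a second reporter and require it to pass the same control. We will then repeat the E15.5 induction with the driver and dose unchanged.

5. We will tabulate each cell type separately for each reporter and interpret the two together, since the line that shows axons best may be poorer for counting cell bodies. Until then, we will describe only what the red reporter detected.

If either line shows ganglion cells after the E15.5 pulse, we will classify the population as mixed. We will call the pulse selective only if they are absent with a reporter that passed the early control.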